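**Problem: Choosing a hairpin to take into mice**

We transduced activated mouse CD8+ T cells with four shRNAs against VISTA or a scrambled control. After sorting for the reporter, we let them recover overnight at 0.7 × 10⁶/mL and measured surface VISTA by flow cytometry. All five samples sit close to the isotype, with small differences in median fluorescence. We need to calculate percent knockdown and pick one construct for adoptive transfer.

Surface VISTA on cultured mouse CD8+ T cells depends on cell density. Below about 3 × 10⁶/mL it is lost within a day, whereas crowded cells hold it for at least three days. Your recovery step probably removed it from the scrambled control too, so ranking these medians would mostly rank noise. Activation is an unlikely explanation, because activated cells can express VISTA for over two weeks.

Repeat the measurement before choosing.

1. **Recover every group at 3 × 10⁶ live cells/mL or more.** This is the essential change. Divide the live count by 3 × 10⁶ to get the largest allowable volume in mL. A sort yielding 1.8 million cells gets no more than 0.6 mL. Recalculate after each wash or split.
2. Plate 200 µL per well in a 96-well plate. Give low-yield constructs fewer wells so that density stays equal, or a poor yield could pass for strong silencing. In larger vessels, also keep roughly 2 × 10⁶ cells/cm².
3. Watch viability and medium color, and feed by replacing part of the medium without increasing the volume.
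4. Stain before reseeding, at 24 hours and at the final readout, alongside an isotype or knockout control.
5. Once scrambled cells are clearly positive, subtract background from each median and calculate percent knockdown as 100 × (1 − hairpin/scrambled). Choose a construct that gives strong, repeatable knockdown with good viability.

The density cutoff rests on one laboratory's work, and the well volume, feeding and scaling advice are extrapolated. Before using precious sorted cells, seed spare blasts at 0.5, 1, 2, 3 and 5 × 10⁶/mL in your intended plate and stain on the same schedule. Adopt the lowest density that leaves them both healthy and VISTA-positive.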